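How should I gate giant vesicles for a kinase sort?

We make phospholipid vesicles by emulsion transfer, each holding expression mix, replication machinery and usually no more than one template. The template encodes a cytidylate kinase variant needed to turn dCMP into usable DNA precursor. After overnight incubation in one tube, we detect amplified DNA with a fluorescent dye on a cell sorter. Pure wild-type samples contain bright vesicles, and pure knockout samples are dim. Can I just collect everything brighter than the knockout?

That gate assumes a knockout stays equally dim when producers surround it. Nucleotide products can reach neighboring vesicles even though they are charged, so knockouts may replicate their DNA overnight and pass your gate. Sorting individual vesicles cannot undo sharing that has already happened. Work on retention before setting the threshold.

1. Make a tighter membrane containing 35 mol% DOPC, 25.2% DOPE, 8.4% DOPG, 1.4% 18:1 cardiolipin and 30% cholesterol. Prepare a sterol-free version for comparison.

2. With each, form wild-type and knockout vesicles in separate preparations. Combine the finished vesicles 1:1, and keep some of each unmixed. Incubate everything with DNase in the outer solution. Do not pool the DNA beforehand, since double occupancy would mimic transfer between vesicles.

3. Run genotype-specific qPCR before and after incubation. Fold amplification is A = E^(Ct_start − Ct_end), with E equal to 2 for perfect doubling. A knockout that amplifies more in company than alone is being cross-fed. Your enrichment before sorting is A_wild-type/A_knockout in the mixture.

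4. Repeat with independent preparations, and choose the composition that enriches best while leaving enough wild-type DNA to recover. If the knockout still benefits strongly, try a larger outer volume or a way to capture escaped product, then test again.

5. Set the gate using the mixed sample, and check by qPCR which genotypes it actually collects.

6. Run a mock sort starting from premixed DNA. Poorer enrichment now points to co-encapsulation, so dilute the template. Plan on repeated rounds, each multiplying the wild-type-to-knockout ratio by about your measured factor.

Cholesterol is likely to reduce the sharing without ending it. The suggested amount rests on limited evidence from another kinase in freeze-thawed liposomes, with leakage inferred indirectly. Emulsion transfer can also incorporate less cholesterol than you put in the oil, so rely on the mixed-vesicle result for your own preparation.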